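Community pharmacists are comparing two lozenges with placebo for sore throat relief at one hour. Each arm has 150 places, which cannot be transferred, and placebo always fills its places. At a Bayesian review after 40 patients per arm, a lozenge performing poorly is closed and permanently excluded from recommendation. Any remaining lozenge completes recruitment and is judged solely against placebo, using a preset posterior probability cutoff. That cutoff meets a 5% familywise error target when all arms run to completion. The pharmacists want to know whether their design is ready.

Question 1. What is the natural first approach?

Answer. Keep the existing cutoff and treat the error rate without closures as an upper bound. That is correct here. Any lozenge recommended under this design would also have been recommended, on identical data, had every arm finished. The review can only remove false claims.

Question 2. When would that reasoning fail, and does it fail here?

Answer. It can fail when arms are dropped by expected loss and remain selectable. False positives can then rise despite a fixed total, probably because a lucky treatment estimate or unlucky control estimate goes uncorrected. Such designs need their first stage enlarged until error meets the target, before stopping is tuned. Here a closed lozenge is disqualified, and every recommendation rests on complete treatment and placebo arms, so the problem cannot arise.

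Question 3. What remains to be done?

Answer. Run the usual power simulation with the review included, since an effective lozenge could be closed by bad luck. If power is adequate, proceed with the review at 40 per arm.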